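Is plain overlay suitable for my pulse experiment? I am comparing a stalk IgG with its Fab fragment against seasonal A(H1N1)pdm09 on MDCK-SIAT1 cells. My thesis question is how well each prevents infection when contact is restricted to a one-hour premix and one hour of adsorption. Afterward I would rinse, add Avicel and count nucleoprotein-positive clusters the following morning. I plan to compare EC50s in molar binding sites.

Plain overlay is the right choice, because your question specifies when contact ends.

People get into trouble when they use that schedule to describe a stalk antibody's overall potency in a multicellular focus assay. Such an antibody can do much of its work after adsorption. For one of them, removal raises the EC50 from around threefold to well over tenfold with some viruses on your cell line. Someone after overall potency should keep antibody in the overlay.

You are asking what a two-hour pulse achieves. Supplying IgG or Fab overnight would add inhibition from outside that window, and the resulting EC50 could not distinguish prevention of the first infection from interference with later spread.

Run both dilution series in triplicate with untreated controls, and keep the number, volume and timing of rinses identical. Apply the same cluster threshold everywhere, normalize to the controls and fit against binding-site concentration. State in the legend that free antibody was removed after adsorption, and run the experiment with plain Avicel as planned.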